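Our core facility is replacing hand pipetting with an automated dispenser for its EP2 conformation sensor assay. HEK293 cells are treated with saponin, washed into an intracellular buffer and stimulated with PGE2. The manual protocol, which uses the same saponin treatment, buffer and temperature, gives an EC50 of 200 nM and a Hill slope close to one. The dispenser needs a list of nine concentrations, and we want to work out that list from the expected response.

Centre the nine concentrations on 200 nM, in half-log steps from 2 nM to 20 µM.

An upward adjustment would be called for if the reference came from intact cells. Opening cells often weakens binding at prostanoid receptors, raising sensor EC50 values around five- to tenfold after permeabilization and 10- to 30-fold in membranes. That pattern is not consistent between laboratories, so check it against parallel intact cells whenever you make such a move. Here, however, the manual protocol already uses the same saponin treatment. Only the dispensing changes, and the receptor's surroundings stay as they were.

The range follows from the way the signal forms.

1. At equilibrium, the ratio of occupied to empty receptors is A/K, where A is the free agonist concentration and K is the apparent dissociation constant. The occupied fraction is therefore f = A/(A + K).
2. Each sensor contributes its own signal without amplification, so the response above baseline is proportional to f. It is half-maximal when A equals K, which lets us use 200 nM for K.
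3. Solving for concentration gives A = Kf/(1 − f). A 1% response needs about K/100, or 2 nM, and a 99% response needs about 100K, or 20 µM.
4. These limits are four log units apart. Nine points leave eight intervals of half a log unit, giving approximately 2, 6.3, 20, 63, 200, 630, 2,000, 6,300 and 20,000 nM.

Program those final concentrations in replicate, with equal solvent throughout and separate vehicle wells. Read the baseline, dispense, and let the signal settle. Subtract the vehicle response, check the raw amplitude and upper plateau, and then fit the curve. Confirm that the first automated EC50 agrees with the manual value within normal run-to-run variation, and record it as the EC50 in permeabilized cells.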